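Dear student,

Immunologists use the surface protein CD14 to exclude cells called monocytes when counting T cells. In blood this works well. In liver, some genuine T cells carry CD14 too, probably picked up from their neighbours, and get thrown out as monocytes. The loss varies so much between donors that it must be measured in each sample.

A badge that belongs to one population in familiar surroundings may have several owners elsewhere. Now consider your plan.

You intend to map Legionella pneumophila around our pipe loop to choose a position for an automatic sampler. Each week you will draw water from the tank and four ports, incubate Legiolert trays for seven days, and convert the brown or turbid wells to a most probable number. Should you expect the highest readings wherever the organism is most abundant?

You too are letting one sign establish identity in a mixed population, so anything sharing it will be misnamed. Your CD14 is the changed well, which other bacteria can produce, and your donors are the ports, each with its own residents. Because you count what is marked, your error runs upward, and the sampler could end up at a port with little Legionella.

So the highest reading may mislead you. False positives can saturate one port's trays week after week while the tank gives true positives. Before discarding any tray, pick positive wells of both sizes at random and test them by species-specific PCR, sampling under BSL-2 containment. If all confirm, report the concentration with the number tested. If any fail, test the rest and recalculate from confirmed wells. Draw your map from those values.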